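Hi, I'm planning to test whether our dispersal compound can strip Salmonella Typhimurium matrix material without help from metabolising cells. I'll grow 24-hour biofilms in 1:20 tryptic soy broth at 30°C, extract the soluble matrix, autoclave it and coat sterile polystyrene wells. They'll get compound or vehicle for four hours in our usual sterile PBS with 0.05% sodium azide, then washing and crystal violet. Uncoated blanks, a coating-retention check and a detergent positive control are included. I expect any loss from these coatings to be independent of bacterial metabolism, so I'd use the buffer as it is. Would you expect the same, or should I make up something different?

A Salmonella cell carried over with the soluble matrix goes into the autoclave before it ever meets the compound, so the wells start without living cells from the biofilm. Most enzymes extracted alongside it will be denatured too. Even if one refolded, its activity would not amount to help from a metabolising cell, and it would be present in the vehicle wells as well.

The next opportunity for life comes during coating and dosing, when a stray organism might land in a well. With sterile materials and ordinary handling, that would be a tiny inoculum, which then spends four hours in PBS with azide and little to eat beyond the coating. It could not plausibly remove enough material to change the crystal violet reading. Azide alone would not guarantee metabolic silence in an intact biofilm, since Salmonella can ferment, but your argument rests on sterilisation.

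The coating itself may loosen while soaking or lift during washing. Your retention check and vehicle wells account for that, the uncoated blanks show dye binding to plastic, and the detergent shows that removal is detectable. Azide adds only about 8 mM salt to both arms, and nothing you describe suggests that it would react with the compound. Heating and extraction do alter matrix structure, so the result will apply to this processed material, which is enough to ask whether stripping can happen without living cells.

I would also expect any loss to be independent of bacterial metabolism. Use your usual buffer as it is.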